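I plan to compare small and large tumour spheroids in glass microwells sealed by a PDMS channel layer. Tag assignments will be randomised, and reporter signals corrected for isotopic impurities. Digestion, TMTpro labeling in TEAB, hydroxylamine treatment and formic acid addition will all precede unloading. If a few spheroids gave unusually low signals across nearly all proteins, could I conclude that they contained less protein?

**Best answer:** Cross-talk between tags is the standard worry, but your impurity correction addresses it.

I would think about the lid. Whenever a reaction leaves the tubes it was designed for, every new wetted material becomes a possible participant, and trouble there can change how much sample comes out.

With ordinary TMT in PDMS chips, hydroxylamine and subsequent formic acid can yield bubbles and darkened channels, by an unconfirmed mechanism. I can only suspect the same in your hybrid device, but its exit channels are PDMS. A partly blocked well would read low for every protein, just like a protein-poor spheroid, so your conclusion wouldn't yet follow.

Plan on a Tris quench, which prevents the problem in those chips without a buffer change. Add 200 mM Tris, pH 8, to 50 mM final, shake for one hour, then bring formic acid to 5%. Beforehand, photograph blank devices run with each quencher. If the suspicion holds, only the hydroxylamine blank should bubble or darken.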